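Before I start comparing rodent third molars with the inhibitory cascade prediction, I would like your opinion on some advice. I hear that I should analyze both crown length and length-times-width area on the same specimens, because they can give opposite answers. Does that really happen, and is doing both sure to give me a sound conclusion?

Yes, it happens. In cotton mice, the third molar is above prediction by length and below it by area on the same teeth. And yes, analyzing both is a workable way to see whether your conclusion depends on that choice. It will not tell you which measure is closer to the developmental process, which remains unresolved. For any other rodent, the reversal is something you will have to test.

Measure maximum length and width on all three molars of intact rows. For each measure in turn, set M3/M1 against 2(M2/M1) − 1, without changing the specimens.

To judge how clear each departure is, one check worth trying is to compute (M3 − 2 × M2 + M1)/M1 per animal and bootstrap a 95% interval for its mean. An interval above zero indicates an excess, one below indicates a shortfall, and one straddling zero shows no clear departure.

Budget for the extra widths. Report a shared direction, naming both measures, if both intervals support it, and otherwise give two separate findings.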